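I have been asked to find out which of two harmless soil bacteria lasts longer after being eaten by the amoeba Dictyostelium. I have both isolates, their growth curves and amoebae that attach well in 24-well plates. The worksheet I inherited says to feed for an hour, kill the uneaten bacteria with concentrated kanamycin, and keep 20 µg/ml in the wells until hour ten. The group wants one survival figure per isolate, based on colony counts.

A colony count from inside a phagocyte reflects both what the cell did and what any ingested drug did. Amoebae drink their medium, so seven hours in kanamycin could lower the counts, even at a dose that barely kills in a tube. The more sensitive isolate would lose more, and I would wrongly call it more digestible. Identical treatment won't cancel that, so the long incubation needs to be drug-free.

1. I'll follow the killing of each isolate in the assay medium and choose the lowest dose that eliminates both within one to two hours.
2. I'll plate the inoculum, feed at about one bacterium per amoeba for an hour, wash three times, and apply that dose for two hours.
3. I'll wash three times with 1 ml of drug-free medium at the amoebae's growth temperature, then lyse and plate the baseline wells.
4. The other wells get 500 µl of medium without any antibiotic, so our usual streptomycin stays out too.
5. I'll plate supernatant after washing, at intermediate times and just before harvest.
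6. At hour ten, I'll check that the cells are still attached, wash, lyse and count colony-forming units (CFU).

Percentage uptake is 100 × baseline CFU / inoculum CFU. Survival is final CFU / baseline CFU.

My remaining worry is growth outside the cells, so a pilot must show that supernatant CFU per well stay small beside lysate CFU. If they don't, I'll improve the kill and washes, change the medium periodically or finish earlier. As a last resort, I'll run the lowest effective continuous dose beside drug-free wells, distrusting any gap that appears only with drug and follows sensitivity.

This concern comes from macrophage work, and there is no established safe dose or correction factor. Paired wells with and without kanamycin will tell me how much it matters in amoebae.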